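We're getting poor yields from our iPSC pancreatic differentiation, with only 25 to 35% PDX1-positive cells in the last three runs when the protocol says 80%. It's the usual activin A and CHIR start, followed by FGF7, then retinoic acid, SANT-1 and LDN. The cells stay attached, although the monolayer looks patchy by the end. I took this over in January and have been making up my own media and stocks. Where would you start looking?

I'd start with definitive endoderm, because a weak first stage commonly limits PDX1 yield. Run a spare well to the end of activin treatment and check CXCR4 with KIT by flow, or stain for SOX17 and FOXA2. You want at least 80% double-positive cells.

Meanwhile, have someone check your recipes against your predecessor's, including dilutions, basal medium, BSA, glucose and bicarbonate. Homemade stocks are an obvious suspect if yields fell at the handover.

If endoderm is poor, try fresh activin, usually 100 ng/ml, and compare 2, 3 and 4 µM CHIR for the first day at two seeding densities. Sparse seeding or early cell loss could also explain the patchiness.

If endoderm is good, suspect retinoic acid, which degrades with light and air. Make fresh single-use DMSO aliquots, keep them dark at −80°C, and add at each daily feed. Check LDN next, particularly if the negative cells stain for AFP, since residual BMP signalling favours liver.

The quickest overall test is one plate comparing your reagents with a colleague's working set or a commercial endoderm kit, swapping one stage at a time. If everything fails, thaw an earlier passage, test for mycoplasma and check your PDX1 stain on a known positive sample.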